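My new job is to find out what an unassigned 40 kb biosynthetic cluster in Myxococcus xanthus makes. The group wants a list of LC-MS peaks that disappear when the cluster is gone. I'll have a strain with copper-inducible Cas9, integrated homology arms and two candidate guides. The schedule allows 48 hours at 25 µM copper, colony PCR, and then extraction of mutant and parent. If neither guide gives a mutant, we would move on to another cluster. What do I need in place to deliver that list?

Everything downstream depends on a real deletion, and the weak point is our rule for giving up. An empty screen after mild induction wouldn't show that the guides are useless, much less that the cluster is essential. At the myxovirescin cluster, some guides that fail that way give deletions after a short burst of much higher copper. That rests on a handful of mutant colonies, and my cluster may behave differently, so I'll check directly.

If the first screen is empty, I'll grow a copper-free preculture for each guide and divide it in three. One part stays uninduced, one gets 25 µM for 48 hours, and one gets 200 µM for a single generation, about 4 hours. I mustn't talk myself down to a gentler dose just because sustained induction almost stops growth near 35–45 µM. Exceeding that level briefly is the point, probably because it supplies more Cas9 without drawn-out damage.

All three go onto plates without copper, with viable counts. I don't know how many cells the burst will cost, so I'll plate more than seems necessary. If too few grow, I'll cut the time or the concentration.

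I'll screen about 300 colonies from each part and confirm candidates by PCR. At the 1–2% expected of a rescued guide, that means only three to six mutants. Numbers so small can differ by luck, so I'll run the comparison twice.

Once a purified clone shows the new junction and lacks an internal fragment, I'll grow replicate cultures beside the parent, extract them identically, and look for peaks consistently missing from the mutant. Those are my candidate products.

I'm changing the schedule accordingly. If the burst raises the deletion fraction with enough survivors, I keep the guide and book the LC-MS. If survivors are plentiful and all wild type, I replace the guide and stay with this cluster.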